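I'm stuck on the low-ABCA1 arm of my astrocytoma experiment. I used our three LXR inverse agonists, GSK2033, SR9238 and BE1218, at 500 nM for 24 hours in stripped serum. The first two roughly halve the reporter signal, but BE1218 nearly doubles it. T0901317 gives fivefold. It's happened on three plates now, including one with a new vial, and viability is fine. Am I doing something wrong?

Probably not. BE1218 is described as an inverse agonist, but it can act as a partial agonist on an ABCA1 reporter in astrocytoma cells, so take it out of your low arm. Close analogues can favour different coregulators: BE1218 can recruit the coactivator SRC1, mainly to LXRβ, whereas its relatives GSK2033 and SR9238 suppress transcription.

Group your ligands by their response in your cells, calculated as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). If fivefold is your maximum, BE1218 scores nearly +25 and the other two about −12. That makes it a provisional intermediate inducer, though it may differ in other cells or at other promoters.

A reporter artefact is less likely, but some compounds stabilise luciferase, and a drop in your normaliser would inflate the ratio, so look at the raw channels. An off-target effect on the promoter is also possible.

The quickest confirmation is qPCR for endogenous ABCA1 and ABCG1 after 24 hours with 5, 50 and 500 nM BE1218, alongside DMSO, SR9238 and T0901317. If the transcripts fall while the reporter rises, blame the reporter, and confirm with a constitutive luciferase or mutated LXRE construct. If they rise, add BE1218 to about 100 nM T0901317. A partial agonist should pull that response down towards its own level. Induction that survives knockdown of both LXRs is off-target. If the results don't fit and both vials share a lot, an LC-MS check is worthwhile too.

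Run the low-ABCA1 arm with GSK2033 and SR9238, and confirm the drop by western. If halving isn't enough, use ABCA1 siRNA.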